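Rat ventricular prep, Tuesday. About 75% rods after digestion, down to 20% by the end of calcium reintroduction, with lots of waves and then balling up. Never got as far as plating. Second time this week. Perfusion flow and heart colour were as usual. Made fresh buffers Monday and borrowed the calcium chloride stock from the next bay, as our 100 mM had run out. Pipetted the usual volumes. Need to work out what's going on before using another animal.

My best bet is that the borrowed calcium chloride is 1 M rather than 100 mM. The usual volumes would make every step ten times too high, ending near 10 mM instead of 1 mM, which fits good rods developing waves and balling up. First I'll read the label, ask its owner how it was made, and confirm that both failed preps used it. If there's any doubt, I'll measure calcium in the leftover final buffer. An osmometer also works: a tenfold dilution of stock in water should read roughly 270 mOsm/kg if it's 1 M, or 30 if it's 100 mM.

If it is 1 M, I'll dilute it tenfold and remake everything containing it, including the digestion buffer if supplemented.

If the stock is right, Monday's buffers are next. Wrong pH, a sodium error, or missing magnesium or BDM (if normally included) could leave cells calcium intolerant. I'll check the weighing record, look for pH 7.4 at working temperature and about 290 to 310 mOsm/kg, and remake them regardless.

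Overdigestion comes last, mainly if the enzyme lot changed, and would call for a slightly shorter digestion.

Next prep, I'll step through 0.1, 0.2, 0.5 and 1 mM, five minutes each, counting rods as I go. Taking one aliquot through first means another failure won't cost the whole heart.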